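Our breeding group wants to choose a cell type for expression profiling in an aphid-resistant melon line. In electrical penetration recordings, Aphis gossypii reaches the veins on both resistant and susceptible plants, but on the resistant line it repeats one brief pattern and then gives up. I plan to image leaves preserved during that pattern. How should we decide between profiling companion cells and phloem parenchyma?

Base the choice on where the stylet tips lie, which means keeping them in the leaf as it freezes. Dousing the aphid with liquid nitrogen tends to tear it away with its stylets, leaving you nothing to locate.

Mount leaf and tether so that they rotate together, and turn the settled aphid to hang beneath the blade. When the live trace shows your pattern, pour onto the top of the leaf. Follow immediately with powdered dry ice. Keep the leaf in 95% ethanol for two days or more at −78.5 °C and one or more at −20 °C, then warm it gradually. Find the stylets, even where the body has gone, dissect from above to the phloem, and excise about 50 mm² to stain and image.

At best, about half of your attempts will retain stylets, and perhaps only a third. Twenty locations will take 40 to 60 freezes before dissection losses. The shielding benefit has not been quantified, so check your own yield early.

Count only identifiable cells whose waveform lasted until freezing. Profile the type that clearly predominates, or both if the result is mixed.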